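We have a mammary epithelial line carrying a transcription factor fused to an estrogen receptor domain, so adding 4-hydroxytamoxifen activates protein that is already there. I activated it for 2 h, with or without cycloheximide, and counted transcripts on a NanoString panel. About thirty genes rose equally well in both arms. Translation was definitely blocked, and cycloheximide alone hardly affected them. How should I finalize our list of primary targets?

Hold the list until you have tested those genes as they begin to rise. Some could depend partly on an induced intermediate, lag under cycloheximide, and then draw level. Lost feedback repression and stress kinase activity are the likely reasons. Neither of your controls excludes this.

1. Run the panel 0.5, 1, 2 and 4 h after activation to locate each onset.
2. At onset and a later time, compare vehicle (U), activator (S), cycloheximide (C) and both (B). Try 20 μM cycloheximide, added 10 minutes ahead, with matching exposure in C.
3. For significantly induced genes, compute inhibition from normalized, unlogged counts as 1 − (B − U)/(S − U). Recompute with B − C on top and flag conflicting calls.
4. Retain genes that remain under 20% throughout. Move those at 20–80% early to a probable secondary list, even if they recover. Those above 80% are clearly secondary if cycloheximide alone has no effect.

The thresholds are conventions borrowed from a different system, so look for lag and recovery in your own plots. Retained genes will still need binding evidence before you call them direct targets.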